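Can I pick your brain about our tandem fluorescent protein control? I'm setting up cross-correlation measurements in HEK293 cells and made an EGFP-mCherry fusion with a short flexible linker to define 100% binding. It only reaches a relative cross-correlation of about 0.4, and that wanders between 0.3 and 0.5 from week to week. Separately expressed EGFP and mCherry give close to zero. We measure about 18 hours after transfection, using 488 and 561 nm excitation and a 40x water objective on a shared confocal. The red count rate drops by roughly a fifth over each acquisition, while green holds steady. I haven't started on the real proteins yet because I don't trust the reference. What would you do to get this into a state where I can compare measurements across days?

Your fusion is probably fine. Values around 0.4 to 0.5 are normal for EGFP-mCherry because much of the mCherry is dark or immature and the two detection volumes overlap imperfectly. I'd work on the variability, in this order.

1. Reduce the red bleaching, which distorts the amplitudes. Lower the 561 nm power until the loss is under about 5%, starting near 1 µW at the sample. Record six to ten 10-second runs, rejecting those with drift or spikes.
2. Calibrate every session. Allow an hour's warm-up, align the pinhole, and set the correction collar for maximum counts per molecule using dye in your usual #1.5 dish. Then measure double-labeled DNA. If it varies along with the tandem, blame the optics.
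3. Measure at a fixed time, around 36 to 48 hours, so more mCherry has matured. Choose similarly dim cells, at constant temperature and depth.
4. Correct for background and green bleed-through, and always divide by the same autocorrelation amplitude.
5. Collect 15 to 20 cells for each control daily, and scale your samples between that day's negative and tandem values.

Once the tandem repeats within about 10%, start on the real proteins. If bleaching persists, try line-scanning FCCS or mCherry2. If red brightness is limiting, try HaloTag with a Janelia Fluor dye and a matching tandem.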